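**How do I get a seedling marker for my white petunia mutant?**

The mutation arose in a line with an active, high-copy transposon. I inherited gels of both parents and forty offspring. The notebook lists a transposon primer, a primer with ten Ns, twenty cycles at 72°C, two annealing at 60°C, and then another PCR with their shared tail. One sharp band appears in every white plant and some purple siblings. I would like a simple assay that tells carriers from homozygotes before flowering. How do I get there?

**Best answer**

Build the assay from that band, since it very likely spans a transposon junction.

You might be told to start over with adapters or nested primers, because the N-containing primer, called the walker, has sites all over the genome. But ten Ns split it into about a million variants, each very scarce, and it had just two cycles in which to bind. Your transposon flanks had already been copied for twenty cycles and needed one walker event. An unrelated fragment needed two. That is the likely reason these reactions come out clean, so **do not add 60°C cycles to get more material**. One to three is right, and five is the ceiling.

1. Using a white plant, set up 30–40 ng DNA with Taq, 0.2 µM transposon primer and 0.3–0.5 µM walker. Prepare two more tubes, each lacking one primer.
2. Run the notebook's first program. Dilute each tube 25-fold into a reaction with 0.4 µM tail primer, and run 23–29 two-step cycles, annealing and extending at 70–72°C.
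3. Check that only the complete reaction gives bands. Faint control smears are fine. If the walker gives bands by itself, drop a 60°C cycle.
4. Cut out your band and clone it, since the identical tails prevent direct sequencing with the tail primer.
5. Look for transposon sequence continuing past the primer and then entering petunia DNA. Do this even with clean controls, as the approach has little validation outside one maize transposon family.
6. Find the flank in the genome assembly and design a unique primer on each side of the insertion.
7. Genotype with the flanking pair for the empty allele, and with one flanking primer plus a transposon primer for the insertion. Carriers give both products, while homozygotes give only one of them.

Try the assay on your existing family first. Tight linkage makes a useful marker, although it does not prove that the insertion causes white flowers.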